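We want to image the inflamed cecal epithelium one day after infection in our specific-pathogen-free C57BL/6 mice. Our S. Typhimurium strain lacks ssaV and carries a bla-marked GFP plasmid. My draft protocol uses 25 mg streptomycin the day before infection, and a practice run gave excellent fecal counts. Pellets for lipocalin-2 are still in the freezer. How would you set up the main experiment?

High fecal counts do not guarantee colitis. After streptomycin, a SPI-2 mutant can colonize densely yet barely inflame the gut by day one, even with SPI-1 intact. Confirm your strain's ampicillin resistance, then replace streptomycin with one gavage of 20 mg ampicillin sodium salt in 50 µL sterile water. Give 5 × 10^7 CFU orally 24 hours later. Ampicillin leaves a different microbiota, and day-one lipocalin-2 can be roughly a hundredfold higher. Few colonies have been examined, so pilot your GFP strain first, looking for low baseline lipocalin-2, day-one values well above 200 ng/g and inflamed cecal sections.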